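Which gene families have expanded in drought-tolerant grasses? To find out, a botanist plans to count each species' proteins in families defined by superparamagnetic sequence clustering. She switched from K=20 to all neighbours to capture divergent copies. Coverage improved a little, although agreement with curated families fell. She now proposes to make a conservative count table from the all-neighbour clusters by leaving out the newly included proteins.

**1. Will that table be a safe basis for identifying expansions?**

It may not be. Extra links also affect established clusters, so the proteins she retains can carry most of the added errors. Mixed families could create or conceal expansions, while the omitted copies may be mostly correct.

**2. What should she check before counting?**

She should score proteins common to both runs separately from those gained or lost:

Error change = change among shared + errors among gained − former errors among lost.

A large first term means her filter misses much of the damage. This check matters because the breakdown has been little studied.

**3. How should she build the families instead?**

Starting at K=2, she should scan temperature and freeze clusters that melt without splitting into multiple groups of at least three. Each contributes one representative, the member with the smallest summed distance to the rest. She clusters these with unassigned proteins at K=6, repeating at 20, 64 and all neighbours while additions remain acceptably accurate. She then counts every protein under its earliest assignment and inspects candidate expansions, since early mistakes persist.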